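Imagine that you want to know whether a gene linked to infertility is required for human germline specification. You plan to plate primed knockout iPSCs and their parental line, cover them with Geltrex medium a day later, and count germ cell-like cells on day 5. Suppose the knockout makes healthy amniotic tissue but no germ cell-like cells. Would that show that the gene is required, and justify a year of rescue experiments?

Look at the day that passes between plating and matrix. On that schedule, even unedited cells generally give amniotic tissue or epiblast-like cysts without germ cell-like cells. Your parental wells could be just as empty, and you cannot detect the loss of something your control never makes.

So get the control working first. An overlay at two hours gives a few percent germ cell-like cells by day 3, with no BMP4 added. We suspect timing makes the difference, but the scoring day and the overlap with ROCK inhibitor differ too, so borrow the entire recipe.

You seed 30,000 cells per square centimetre on 1% Geltrex, in mTeSR with 10 micromolar Y-27632. Two hours later, you change to 4% Geltrex with the inhibitor still in, leaving sister wells uncovered. At 24 hours, everything gets 4% Geltrex without inhibitor, refreshed daily. On days 3 and 5, you ask what share of all cells carries TFAP2C, NANOG and SOX17 together.

Commit to those rescue experiments when the parent reliably makes these cells and the knockout, treated identically, falls short.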